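Resazurin is meant to count living cells, which turn it fluorescent. I read that in hormone-deprived prostate cancer monolayers, anti-androgens can raise the signal without adding any cells, apparently because each cell converts more dye. An inhibitor then passes for a stimulant.

Yeast workers gauge a promoter by the fluorescent protein it drives. But mating pheromone can, by an unknown route, increase that protein whatever the promoter, exaggerating induction. Both treatments change how much light a unit of the measured thing gives.

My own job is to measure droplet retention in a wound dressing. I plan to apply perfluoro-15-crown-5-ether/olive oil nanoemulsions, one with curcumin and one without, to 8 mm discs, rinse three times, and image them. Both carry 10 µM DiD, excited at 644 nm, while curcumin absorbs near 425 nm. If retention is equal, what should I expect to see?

Here too, the thing I vary has access to my reporter, so it could alter the signal while the quantity behind it stays put. Curcumin stands where the anti-androgen and pheromone stood, and light per droplet replaces light per cell. The resemblance is only logical, since my discs contain no cells, and it can't give me the direction.

That is a particular fact: curcumin dims DiD in these droplets despite the spectral gap, yet leaves its close homologue DiR essentially unchanged. Nobody knows why, and the evidence is too thin to give a size. I should expect dimmer curcumin discs, which I could mistake for poorer retention.

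I'll try DiR, making loaded and drug-free emulsions with identical oil, cosolvent and processing. I'll read triplicates at 750/780 nm, neat and in twofold dilutions to 1:16, and adopt it if the blank-subtracted signals agree within batch variation.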